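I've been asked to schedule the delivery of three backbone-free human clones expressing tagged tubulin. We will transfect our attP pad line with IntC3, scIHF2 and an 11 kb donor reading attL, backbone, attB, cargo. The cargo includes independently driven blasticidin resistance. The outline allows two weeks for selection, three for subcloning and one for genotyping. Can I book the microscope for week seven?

That calendar assumes two reactions will happen in a particular order: the donor's sites recombine to shed the backbone, and then the cargo circle enters the genome. Nothing enforces that order. When an enzyme can pair its sites in several ways, a step that looks like a prerequisite on paper may simply be bypassed. If the pad reacts with the intact donor, I could reach week six with nothing fit to deliver.

With IntC3 that is the likeliest outcome. It prefers to join attP to attL, leaving attB unused and the backbone in place. The preference is unexplained and the evidence is slim, but I should plan for pad promoter, attP, backbone, attB, cargo, attL, pad reporter.

Before transfecting, I'll flank the backbone with directly repeated loxP sites. Genotyping will cover promoter to backbone and cargo end to reporter, with parallel tests for attB insertion and a backbone-free circle. Positive subclones will need both junctions sequenced and copy number checked by a Southern fragment reaching into the flank. I'll book the microscope only after allowing for Cre treatment, another three weeks of subcloning, and verification that the backbone has gone.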